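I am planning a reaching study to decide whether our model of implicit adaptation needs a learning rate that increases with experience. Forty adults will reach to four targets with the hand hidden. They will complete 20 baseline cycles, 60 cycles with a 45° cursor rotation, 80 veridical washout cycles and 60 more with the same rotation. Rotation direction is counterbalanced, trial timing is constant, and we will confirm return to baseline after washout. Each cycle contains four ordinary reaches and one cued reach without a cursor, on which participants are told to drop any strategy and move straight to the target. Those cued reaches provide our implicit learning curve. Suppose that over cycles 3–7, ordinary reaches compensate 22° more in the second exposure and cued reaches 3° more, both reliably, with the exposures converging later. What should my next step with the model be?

The 22° gain shows savings, but people can produce that by remembering where to aim, so your case for changing the model rests on the 3°. Could that be left over from the first exposure? You have 320 washout reaches with feedback against 240 with rotation, and you will confirm return to baseline, so little should remain. Constant timing removes unequal forgetting between trials, and counterbalancing takes care of a steady directional drift.

What troubles me is how small the cued effect is beside the change in strategy. In cycles 3–7, people are apparently aiming about 20° farther from the target the second time, and you ask them to abandon that aim on one reach in five. If implicit learning were identical in both exposures, they would need to carry over only 3 parts in 22, about 14%, to give your whole result. One missed cue in seven would do it, as would a slight pull towards recently repeated movements. Forty participants would make that bias reliable without making it any smaller.

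Would the time course tell you which it was? Carryover would be greater in the second exposure only while aiming was greater, so the difference would fade as first-exposure aiming caught up. You would see early separation and later convergence, just as a higher learning rate predicts. Your washout check would pass too, since nobody is re-aiming then. A model with a changing rate could therefore fit better while assigning remembered strategy to the implicit process. The gain might still be real, especially as adaptation centres near the aim and your probes may underestimate it, but these data cannot settle that.

I would keep the rate fixed for now and run a version in which the early cycles of both exposures use clamped cursor feedback, with participants told to ignore it and always reach straight to the target. That holds the error constant and removes the reason to re-aim. If the second curve still rises faster, you have grounds to add the parameter.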